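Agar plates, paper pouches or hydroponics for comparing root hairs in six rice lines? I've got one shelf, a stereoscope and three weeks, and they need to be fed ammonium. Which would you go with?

I'd go with buffered agar plates. They fit on one shelf, you can photograph undisturbed hairs under the stereoscope, and rice seminal roots are ready within days, so three weeks allows a pilot and two proper runs.

The catch is that roots taking up ammonium acidify their surroundings, so differences in uptake could look like differences in hair growth. Use half-strength Yoshida or Kimura B with 0.5 mM ammonium sulfate as the only nitrogen source, plus 5 to 10 mM MES at pH 5.8. Set it with 1.2% agar and leave out sugar. In the pilot, press a pH strip beside the roots, and use more buffer or fewer seedlings if it falls below about 5.3.

Dehusk the seed, sterilise for a minute in 70% ethanol and 20 to 30 minutes in about 2% sodium hypochlorite, then rinse well. Germinate for two days at 28°C and transfer seedlings with similar radicles, four or five per 12 cm square plate. Seal with Micropore tape, leaving a gap for the shoots, shade the roots, and lean the plates back slightly. Photograph three to four days later, before the roots reach the bottom.

Aim for 12 to 15 seedlings per line per run, mixing lines across plates and rotating shelf positions. Measure about ten mature hairs per root in a consistent zone, say 1.5 to 2.5 cm behind the tip, and use each seedling's mean. Score only stretches lying on the surface, since buried and airborne roots make very different hairs.

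Hydroponics is better if you need crown roots or plants that have outgrown their seed nitrogen. In that case, put all six lines in each of three tubs, correct the pH daily and image the roots under water. Pouches are my fallback if seed contamination ruins the pilot, but use dark germination paper, because hairs barely show against white.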